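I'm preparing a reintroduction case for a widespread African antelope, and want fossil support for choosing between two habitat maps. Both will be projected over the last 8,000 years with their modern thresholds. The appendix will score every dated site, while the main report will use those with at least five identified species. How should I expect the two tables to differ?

Your second table describes a subset, and the rule that defines it may be tied to location. Whenever losses come mostly from one kind of place, a summary drifts toward the places that remain. A dissected retina, for instance, seems more densely packed with cells once its sparse margin has been cut off.

Species-poor sites may be your margin, lying largely where the maps say "unsuitable". Without them you have fewer missed presences, but also fewer correct absences, and a reader could see the map as either vindicated or discredited.

Tentatively, then, expect higher sensitivity and precision in the main report, and lower specificity, true skill statistic and AUC. Richer sites can favour predicted-suitable areas even when they lack the antelope. The evidence is too limited to promise a size. If presences make up more of the filtered set, that also lifts precision without any added skill.

Show minimums of one, two, three, four and five species together, each with site counts and prevalence. Compare the maps within each row, and base your recommendation on whether one is consistently better.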